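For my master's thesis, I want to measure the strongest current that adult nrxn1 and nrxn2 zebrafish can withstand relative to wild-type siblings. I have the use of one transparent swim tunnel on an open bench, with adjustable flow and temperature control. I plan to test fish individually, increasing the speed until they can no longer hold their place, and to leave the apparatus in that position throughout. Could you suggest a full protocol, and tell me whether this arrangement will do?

Your arrangement will do. These lines need testing both exposed and enclosed when the question is shoal depth, because enclosure masks or reduces bottom-dwelling in nrxn2 fish and brings out surface-dwelling in nrxn1 fish. You are asking what current a fish can withstand, and its chosen height in still water is no part of that measurement. An ordinary critical swimming speed test is appropriate.

1. Calibrate water speed against the pump setting, and check that flow is even across the swimming section. Keep the water well oxygenated and at housing temperature.
2. Match the groups for age and sex, and measure each fish's standard length. Withhold food for the same period, such as 24 hours, before every test.
3. Have someone code the fish, and mix the genotypes across days and times. This keeps your expectations and daily variation out of the comparison.
4. Let each fish settle in gentle flow for a fixed period, such as 30 minutes.
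5. Increase the speed by a constant amount at constant intervals, for example 5 cm/s every five minutes. Use one schedule for everyone, since the schedule affects the score.
6. Stop when the fish cannot leave the downstream screen within the brief limit set in your approved animal protocol. Note the time, cut the flow at once and move the fish to a recovery tank.
7. Calculate Ucrit = U + (t/T) × ΔU. Here U is the last speed fully completed, t is the time sustained in the unfinished step, T is the step duration and ΔU is the increment.
8. Compare each line with its siblings, using individual fish as replicates and accounting for body length. Give the differences with confidence intervals.

Leave the tunnel on its bench and run all the genotypes there.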